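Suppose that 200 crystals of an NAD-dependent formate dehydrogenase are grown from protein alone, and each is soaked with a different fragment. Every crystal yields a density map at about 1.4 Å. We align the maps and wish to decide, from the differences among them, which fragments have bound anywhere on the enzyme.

Write each map as mean density + ligand change + protein variation + noise. PanDDA scores roughly Z = (map − mean)/spread, so

Z ≈ (ligand change + protein variation + noise)/spread.

A large Z therefore indicates binding only where protein variation is small. Better diffraction reduces noise, but loops loosened by missing NAD still vary, and their outliers can dominate. To shrink that term, co-crystallize with NAD unless you need its pocket. Occupancy is L/(L + Kd), so exceeding 95% requires free NAD, L, above 19 Kd. Try 5 mM and, since experimental support is sparse, verify that solvent-only crystals give few events.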